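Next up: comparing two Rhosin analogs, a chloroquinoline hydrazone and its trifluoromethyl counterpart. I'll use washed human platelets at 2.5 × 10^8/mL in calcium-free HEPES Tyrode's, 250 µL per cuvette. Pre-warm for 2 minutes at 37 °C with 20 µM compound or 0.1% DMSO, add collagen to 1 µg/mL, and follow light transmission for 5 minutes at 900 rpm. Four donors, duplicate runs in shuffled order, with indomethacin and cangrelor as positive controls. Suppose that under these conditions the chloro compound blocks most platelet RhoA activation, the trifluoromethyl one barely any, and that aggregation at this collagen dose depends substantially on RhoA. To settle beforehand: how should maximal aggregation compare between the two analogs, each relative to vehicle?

Collagen at 1 µg/mL is a modest stimulus that relies on secretion and on reinforcement by ADP and thromboxane. RhoA supports shape change and secretion through myosin phosphorylation. Since both the difference in RhoA inhibition and the dependence of aggregation on RhoA are given for these conditions, the short preincubation is not an obstacle. The question is whether anything else could obscure the difference.

One possibility is membrane damage, because lipophilic aromatic compounds can disturb platelets, especially with little protein present to bind them. To erase the expected difference, the trifluoromethyl analog would have to disable a large share of the platelets within minutes at 20 µM. To explain the chloro compound's effect, damage would have to be extensive and selective for that analog, despite their similar structures and the trifluoromethyl group being at least as lipophilic. Nothing given suggests either. Substantial lysis would also tend to raise light transmission before collagen was added, and an LDH release measurement would settle any suspicious baseline.

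The calcium-free buffer also deserves consideration, since integrin binding to fibrinogen needs divalent cations. However, nominally calcium-free Tyrode's without a chelator normally retains magnesium and trace calcium, while collagen-stimulated platelets release both calcium and fibrinogen. The response may be somewhat weaker than in supplemented buffer, but it should be adequate, and the vehicle traces will show this directly. Greater reliance on secretion would, if anything, make RhoA inhibition easier to see.

Maximal aggregation should therefore be substantially lower with the chloroquinoline hydrazone than with vehicle, while the trifluoromethyl analog should remain close to vehicle. Inhibition need not be complete, since calcium-dependent signalling and other RhoA-independent routes remain. Its size will vary between donors, but the ordering should hold when each is normalised to that donor's DMSO runs, with indomethacin and cangrelor both inhibiting clearly.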